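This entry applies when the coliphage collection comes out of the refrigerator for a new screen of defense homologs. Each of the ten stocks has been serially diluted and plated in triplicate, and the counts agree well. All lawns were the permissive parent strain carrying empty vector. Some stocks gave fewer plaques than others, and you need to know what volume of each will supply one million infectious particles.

1. Calculate each titer directly from its plaque counts, using plates with about 30 to 300 plaques. Divide the mean count by the milliliters plated and by the dilution, expressed as a fraction. Each plaque represents one infectious unit, which is the quantity you are dispensing.
2. Record the lawn strain, because it determines what the count means. On a defended lawn, phage can produce fewer progeny per cell and still form plaques, so judging protection also calls for measuring multiplication in liquid. These lawns carry only empty vector, and no protection is being judged. Accept the titers without further assays.
3. Divide one million by the titer in plaque-forming units per milliliter to get the volume in milliliters. A less concentrated stock simply needs a larger volume.
4. Dilute in phage buffer first if that volume is below about five microliters, because very small transfers add pipetting error.
5. Label each tube with its titer, host and date, since stocks can lose infectivity in storage, and release it for the screen.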